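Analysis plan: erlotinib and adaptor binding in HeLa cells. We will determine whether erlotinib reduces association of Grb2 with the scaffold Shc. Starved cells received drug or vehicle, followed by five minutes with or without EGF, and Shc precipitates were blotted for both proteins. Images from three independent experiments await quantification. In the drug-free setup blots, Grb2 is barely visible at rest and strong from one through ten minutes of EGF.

The direction of the response to EGF determines how we will read the drug effect. When a stimulus takes a complex apart, an inhibitor can increase recovery by preventing that step. This applies to calmodulin and overexpressed KSR1, where EGF causes rapid release and CGS9343B blocks it without altering resting binding. The resulting difference can persist through lysis and precipitation.

Our setup blots show that EGF assembles the Shc complex throughout the sampling window. There is no stimulus-driven loss for erlotinib to prevent, so the conventional analysis applies.

For each lane, we will divide the background-corrected Grb2 signal by precipitated Shc. Stimulated vehicle will be set to 1 for display, because the resting signal is too faint to be a reliable reference. The primary comparison will be drug against vehicle after EGF, using unscaled ratios paired by experiment and reported with a confidence interval. Provided viability and input protein levels are comparable, a lower ratio will be interpreted as reduced EGF-induced association.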